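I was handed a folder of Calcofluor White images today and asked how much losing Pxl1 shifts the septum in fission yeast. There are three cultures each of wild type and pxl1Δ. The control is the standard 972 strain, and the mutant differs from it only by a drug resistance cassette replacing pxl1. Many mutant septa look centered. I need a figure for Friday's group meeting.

I would normally subtract wild type from mutant, which misleads when a shared tag helps the mutant. GFP-Bgs1 does that, partly rescuing pxl1Δ and shrinking the gap. These strains have native Bgs1 and no fusion proteins, so the ordinary comparison is right.

I will measure cell length L and the distance d from septum to nearest tip, then calculate percent offset as 100 × (L/2 − d)/L. Friday's figure will show the distributions and the difference in the fraction above 10%, with a confidence interval across cultures. I can report that effect as measured.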